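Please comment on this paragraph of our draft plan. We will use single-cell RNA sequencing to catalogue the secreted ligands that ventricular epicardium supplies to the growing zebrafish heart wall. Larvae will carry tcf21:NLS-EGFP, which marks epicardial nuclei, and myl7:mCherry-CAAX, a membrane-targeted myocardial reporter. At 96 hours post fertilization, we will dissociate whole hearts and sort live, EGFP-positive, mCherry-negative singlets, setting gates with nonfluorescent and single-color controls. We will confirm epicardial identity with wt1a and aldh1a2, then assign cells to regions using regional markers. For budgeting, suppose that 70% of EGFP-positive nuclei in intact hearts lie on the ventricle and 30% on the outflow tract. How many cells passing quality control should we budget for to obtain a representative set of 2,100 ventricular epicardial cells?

The arithmetic gives 2,100 divided by 0.7, or 3,000 cells, provided that ventricular and outflow tract cells pass through dissociation and sorting equally well. That condition needs examining.

Contamination by other tcf21-positive cells is a modest concern, since hearts are isolated and identity will be checked. Ventricular cells might be harder to release, but nothing stated suggests a large effect. The mCherry gate is different because it could select by location. From known zebrafish anatomy, ventricular epicardium lies directly against myocardium, whereas much of the outflow tract at this stage is myl7-negative smooth muscle. The reporter labels the very membranes from which ventricular epicardial cells must be torn. Cells retaining or having engulfed myocardial fragments could therefore be true singlets, yet appear red and be discarded.

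A double-positive event would look much the same whether it was an unwanted doublet or one of these wanted cells. Single-color controls cannot separate those explanations, because EGFP-only fish have no red membrane to transfer. Nor can wt1a and aldh1a2, which would confirm epicardium from either region. Regional markers might reveal a ventricular shortage, but only after sequencing, and would say little about which ventricular cells were missing.

This is a plausible risk of unknown size. If the gate removed half the ventricular cells, their share would fall to about 54%, and reaching 2,100 would take 3,900 cells. Even then, the set could underrepresent the cells most tightly attached to myocardium, whose ligands matter most here. Extra sequencing would not repair that bias.

The paragraph should therefore specify sorting live EGFP-positive singlets regardless of mCherry, with true cardiomyocyte doublets removed afterwards by their full myocardial expression profile. Before sequencing, a small pilot sort from double-transgenic hearts should be imaged with a DNA stain, to see whether double-positive events are mostly single green nuclei with red fragments or pairs of cells.

With that gate revised, the provisional budget is 3,000 epicardial cells passing quality control. With the gate as drafted, no number can be relied on to give a representative 2,100.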